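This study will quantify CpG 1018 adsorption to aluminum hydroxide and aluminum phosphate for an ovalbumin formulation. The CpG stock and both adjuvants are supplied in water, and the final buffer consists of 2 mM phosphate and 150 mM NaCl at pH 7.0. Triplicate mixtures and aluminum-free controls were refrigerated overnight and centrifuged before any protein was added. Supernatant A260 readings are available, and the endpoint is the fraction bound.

The analysis assumes that CpG missing from solution is on the adjuvant. That assumption can fail when LDAO is present, including as antigen carryover. At 0.05%, the detergent can apparently precipitate CpG invisibly in neutral saline, depleting controls and mimicking binding to negative adjuvants. Evidence for this is mixed, so anyone using LDAO should compare aluminum-free recovery with and without it.

No component of these mixtures contains detergent, so the standard calculation applies without an additional detergent series.

1. Readings will be corrected with matched blanks and converted to mg/mL as A260/(25.6 × path length in cm), allowing for dilution.
2. The existing controls will be compared with the nominal input as a routine check.
3. The bound fraction will be calculated as 1 − (supernatant concentration/mean control concentration).
4. Means and standard deviations will be reported for each adjuvant.

We expect strong binding to positively charged aluminum hydroxide and little to aluminum phosphate. Depletion beyond replicate error will be reported as adsorption.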